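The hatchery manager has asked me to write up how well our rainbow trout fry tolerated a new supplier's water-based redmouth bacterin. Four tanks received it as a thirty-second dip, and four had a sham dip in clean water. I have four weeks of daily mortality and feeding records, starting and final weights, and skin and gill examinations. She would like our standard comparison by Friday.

Trout and a water-based bacterin make me pause over whether the routine records are enough. When such a vaccine is injected into the abdomen, it can leave pigment without adhesions, and the Speilberg scale overlooks that because pigment enters only at grades 5–6. In that setting I would grade the two separately and look for fluid and microscopic fibrin.

These fry were dipped, though. No needle entered the body cavity and no vaccine was deposited there, so there is no injection reaction to hunt for. Skin, gills, appetite and survival are sensible things to examine after immersion, and I already have them.

I'll do the standard comparison, treating the tank as the experimental unit. For each tank I'll calculate cumulative mortality, mean weight gain and days until normal feeding, then report vaccinated-minus-sham differences with confidence intervals. Skin and gill findings will go in as affected/examined counts.

If the groups are similar, I'll say the dip was well tolerated on these measures over four weeks, noting that four tanks per treatment could miss small effects.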